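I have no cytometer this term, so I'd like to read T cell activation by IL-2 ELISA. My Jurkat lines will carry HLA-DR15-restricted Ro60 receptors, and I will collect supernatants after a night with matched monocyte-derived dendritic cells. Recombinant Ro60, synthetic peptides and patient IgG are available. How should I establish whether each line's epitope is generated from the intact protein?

Most people would subtract IL-2 in unfed cultures from IL-2 in Ro60-fed cultures. That works if the unfed value is low. However, dendritic cells alone can strongly activate a Ro60 TCR, leaving little increase to detect. This is known in Jurkat GFP reporters and is worth anticipating in your ELISA.

Give each line a second presenter from that donor, either 50,000 monocytes or 300,000 PBMCs per 50,000 Jurkats, both fed and unfed. These present less efficiently but may be quieter. Feed them immune complexes: incubate 20 µg/mL Ro60 with 200 µg/mL high-titer patient IgG for an hour or more, then dilute tenfold. Compare against an unrelated complex and Ro60 with healthy IgG, and run everything with 10 µg/mL anti-HLA-DR or isotype.

If antibody suppresses IL-2 in unfed wells, that response needs HLA-DR, but its peptide remains unidentified. Retain such a line provided it recognizes its synthetic peptide on quiet cells. Score its epitope as processed when a presenter that is silent unfed gives blockable IL-2 above the controls.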